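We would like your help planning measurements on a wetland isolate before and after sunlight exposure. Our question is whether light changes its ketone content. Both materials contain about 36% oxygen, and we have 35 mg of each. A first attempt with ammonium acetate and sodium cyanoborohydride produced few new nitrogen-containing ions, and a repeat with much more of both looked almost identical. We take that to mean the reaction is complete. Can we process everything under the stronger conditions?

Two similar results do not establish completion. They may lie on opposite sides of a peak, since too much reagent can suppress labeling nearly as much as too little. An intermediate dose could give roughly twice the nitrogen signal. Support for this comes from one river material, with both reagents varied together, so map the response for each of yours.

1. Express doses against total oxygen. Sample milligrams times oxygen fraction, divided by 16, gives 0.045 mmol for a 2 mg portion. Work out where your earlier attempts fell.
2. Set up triplicates at ammonium/hydride equivalents of 0/0, 2/0.4, 10/2 and 50/10. The 10/2 vials need 34.7 mg of ammonium acetate and 5.7 mg of cyanoborohydride.
3. Dissolve each portion in 1 mL of anhydrous methanol under argon, without molecular sieves. Give the acetate a 30-minute head start, add the hydride, and stir at room temperature for 48 hours.
4. Remove the solvent. Working in a fume hood because of possible hydrogen cyanide, redissolve at pH 2 and extract on solid-phase cartridges.
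5. Acquire negative-mode ultrahigh-resolution spectra and determine the nitrogen in each extract. Adopt the dose that maximizes both this amount and the nitrogen-containing signal. Confirm that new formulas overwhelmingly contain nitrogen.
6. Pair precursors with products that are heavier by one, two or three times 1.0316 Da. Require the product-to-precursor ratio to beat the control ratio by a threshold factor. Increase the factor until comparisons between controls yield under 1% as many detections as treated-versus-control comparisons.

Even the best dose leaves ketones unreacted. Seven days of stirring improves conversion but sacrifices carbon recovery, so use the same duration for both materials. Present abundances as approximate lower bounds, because surviving peaks mix unreacted ketones with ketone-free isomers. Check for aldehydes too, as sunlight can generate them and they take the same label.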